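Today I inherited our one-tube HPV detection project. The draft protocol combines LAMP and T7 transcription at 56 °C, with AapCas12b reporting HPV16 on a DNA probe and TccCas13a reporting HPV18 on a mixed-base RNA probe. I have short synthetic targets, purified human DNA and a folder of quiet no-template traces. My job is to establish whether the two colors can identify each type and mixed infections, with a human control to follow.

Those quiet traces only tell me about inactive Cas12b. Once activated, AapCas12b can attack mixed-base RNA, so HPV16 might masquerade as coinfection. Reports disagree, so my first tube will contain the whole mixture with abundant HPV16 target alone.

If RNA fluorescence matches my no-target background, TccCas13a can keep HPV18. If it climbs, I'll restrict TccCas13a to the human control and give HPV18 to HheCas13a with poly(U), a reporter AapCas12b spares. Before committing, I must screen primers and guides for a usable one-pot HheCas13a signal, then confirm that HPV16 alone leaves poly(U) dark.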